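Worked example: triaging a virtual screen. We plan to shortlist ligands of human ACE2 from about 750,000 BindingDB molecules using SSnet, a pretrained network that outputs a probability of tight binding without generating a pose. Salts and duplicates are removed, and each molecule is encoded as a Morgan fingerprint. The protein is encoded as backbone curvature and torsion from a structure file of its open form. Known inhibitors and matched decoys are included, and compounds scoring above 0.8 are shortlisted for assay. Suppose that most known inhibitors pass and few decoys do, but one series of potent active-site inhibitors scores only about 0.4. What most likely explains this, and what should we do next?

I notice first that the failure is confined to one series. Every compound is paired with the same protein encoding, and most known inhibitors pass, so the screen is broadly working and something about these molecules sets them apart.

Could the open structure be responsible? ACE2 does close around active-site inhibitors, and in docking that could matter greatly. But SSnet never fits a molecule into a pocket. It sees local backbone curvature and torsion, and closure is largely a hinge movement of two subdomains that keep their internal shapes. Most of the encoding would therefore stay the same. To explain the miss, that limited change would have to lift this particular series from 0.4 to above 0.8. I would expect a much smaller shift, so conformation is an unlikely explanation.

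The ligand side is more persuasive. A Morgan fingerprint records local substructures, and the network scores them according to patterns learned in training. An unfamiliar scaffold or zinc-binding group can score poorly however potent it is, and close analogues will fail together because they share most of their bits. Meanwhile, the inhibitors that pass may resemble, or be among, the training compounds, so their success could overstate performance on new chemistry. Inconsistent charge or tautomer forms after desalting could also alter a whole series, though that is easily checked.

Most likely, then, these are false negatives from a chemotype that the model represents or has learned poorly. I would verify their structures and standardisation, compare their similarity to the training actives with that of the passing inhibitors, and send the series and its close analogues to assay regardless of score. I would keep the 0.8 shortlist but add a diverse sample of lower scorers chosen by pharmacophore or zinc-aware docking. Rescoring the controls against the closed structure is a cheap check, but I would not expect it to rescue the series or justify repeating the full screen.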